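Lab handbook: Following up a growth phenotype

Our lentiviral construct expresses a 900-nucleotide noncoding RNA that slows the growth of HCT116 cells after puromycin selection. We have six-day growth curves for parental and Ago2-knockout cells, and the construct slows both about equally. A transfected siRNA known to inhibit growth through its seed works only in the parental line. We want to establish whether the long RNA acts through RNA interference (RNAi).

1. **Express your positive controls the way you express the transcript.** Use at least two known seed-acting shRNAs and a scrambled control, with comparable vectors, selection and timing. Check expression, and compare each construct with its negative control within each genotype. This step matters most because Ago2 loss can abolish a transfected siRNA's effect while expressed shRNAs stay active in the same cells. Seed repression needs no slicing, so other Argonautes could carry it out.

2. **Read the controls first, because they determine what the knockout can show.** If they fail while the transcript still works, you have evidence against RNAi. If they persist or were never run, record only that Ago2 is not required in these cells and RNAi remains possible. The transcript's persistence does not establish RNAi either.

3. **If the controls persist, also remove Ago1 and Ago3.** Repeat the controls and measure Ago4, which can rise and might sustain repression. Do not treat Drosha or Dicer knockouts as RNAi-free alternatives, since fragments can load without either enzyme.

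4. **Repeat in another cell line.** The same RNA can depend on Ago2 in one background and work without it in another.

5. **Sequence Argonaute-bound RNAs to see what is loaded.** Pull down all four Argonautes with the TNRC6-derived T6B peptide from transcript-expressing and empty-vector cells. Divide transcript-derived reads of 18–25 nucleotides by total reads. Extract their seeds, positions 2–7, and test abundant species as siRNAs. If seed-toxicity scores are available, compare enriched and depleted endogenous RNAs too. That wider pool may track the phenotype, although such evidence is correlative.

Evidence for the delivery mismatch is limited, and results differ among labs. Check it in your cells by running transfected and expressed controls side by side.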